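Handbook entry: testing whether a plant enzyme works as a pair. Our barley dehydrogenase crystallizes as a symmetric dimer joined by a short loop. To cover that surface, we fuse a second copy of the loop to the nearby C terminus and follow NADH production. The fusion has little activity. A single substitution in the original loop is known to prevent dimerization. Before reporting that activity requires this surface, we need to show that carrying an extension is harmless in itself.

1. Build the negative control by scrambling the added loop, with its composition and flexible linker unchanged and its contact residues out of register. The known substitution is a riskier choice. It damages both sides of a dimer, but a substituted tail meets an intact surface at high local concentration and can still shut the enzyme off.
2. Assay unfused, native-tail and scrambled-tail enzymes at equal concentrations in the working buffer, because concentration and buffer both affect association.
3. Repeat this comparison whenever the enzyme form, activator or buffer changes. A form that pairs more tightly may also hold its tail more tightly, so you cannot count on displacement.
4. Call the block specific if the native tail inhibits and the scramble matches unfused enzyme. Inhibition by a substituted tail then suggests leftover binding.
5. If the scramble inhibits, try a second scramble and the linker alone. These help separate chance binding from fusion damage.

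This advice rests on one protein, with leftover binding inferred, so let step 2 establish whether your control is inert.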